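A measurement that responds to several things exaggerates whichever one we name it after.

In gland RNA sequencing, whole-transcript counts are used to rank secreted peptides. For unknown reasons, some genes have most of their reads in an untranslated tail, so a scarce peptide ranks near the top. Inspecting the coding region exposes the discrepancy.

In pollution monitoring, silicone sheets placed in tissue take up contaminants, but also fat carrying more of them. The extract includes both. Organs contribute different amounts of fat, possibly because their fats differ in kind. These cases share an accounting error, though not a mechanism.

**Exercise**

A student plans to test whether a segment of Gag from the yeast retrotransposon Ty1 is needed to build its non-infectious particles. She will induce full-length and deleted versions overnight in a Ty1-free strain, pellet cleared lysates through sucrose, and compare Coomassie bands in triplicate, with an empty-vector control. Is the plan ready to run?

**Solution**

Her band sums all sedimenting Gag, as the transcript count sums all reads. Any aggregates would add to it as fat adds to the silicone extract, perhaps far more in the mutant. Empty vector makes no Gag and can't reveal them. She might therefore dismiss a necessary segment.

An assembly-defective HIV-1 Gag mutant can give a Coomassie-visible pellet without recognizable particles. Whether Ty1 does likewise needs checking, so she should add electron microscopy first. Because Ty1 assembles inside cells, she should search the cytoplasm in thin sections, and examine negatively stained pellets, from independent cultures. The full-length control should show rounded shells. Only comparable shells in the mutant would justify calling the segment dispensable.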